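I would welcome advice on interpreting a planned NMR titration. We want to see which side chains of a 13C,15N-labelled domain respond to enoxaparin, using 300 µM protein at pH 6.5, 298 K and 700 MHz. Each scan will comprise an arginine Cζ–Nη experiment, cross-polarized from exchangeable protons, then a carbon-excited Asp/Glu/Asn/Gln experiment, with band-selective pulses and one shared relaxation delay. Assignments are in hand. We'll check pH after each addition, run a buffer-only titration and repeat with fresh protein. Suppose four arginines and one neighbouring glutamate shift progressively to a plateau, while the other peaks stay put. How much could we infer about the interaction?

Because your two experiments share a scan, I would first ask whether one disturbs the other. The arginine experiment draws on proton magnetization, while its partner starts from carbon, and guanidinium carbons near 160 ppm are well separated from side-chain carboxyl and amide carbons near 175 to 183 ppm. Band-selective pulses should keep them largely independent. Decoupling or incomplete recovery could cost some signal, but that changes intensities, and you are reading positions. Any heating should be nearly constant across the series and appear in the buffer titration too. Neither would produce selective, saturating shifts.

Next, enoxaparin brings sodium counterions, which a buffer-only titration does not reproduce, and a glutamate can also be sensitive to pH. Your pH checks cover the latter. A general salt effect would more likely cause gradual drift across many exposed charged groups, so a plateau in five residues with the rest stationary is hard to explain that way.

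The more relevant limit is that a shift reports a changed environment, which need not mean contact. Arginines are natural partners for sulfates and carboxylates, so direct involvement is likely for at least some of the four. The glutamate is more likely responding to a rearranged salt bridge or the nearby negative charge.

You could therefore infer saturable binding, in fast exchange on the shift timescale, that selectively perturbs these four arginines and the neighbouring glutamate. If they cluster on the structure, that patch is the likely binding site, and mutating the arginines would show which contribute most. You could not conclude that all five touch the ligand, or exclude lysines and other groups these experiments don't observe. Any fitted affinity or stoichiometry would be apparent, because enoxaparin is heterogeneous and may bind several domains per chain, and at 300 µM protein tight binding would give only an upper limit on Kd.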